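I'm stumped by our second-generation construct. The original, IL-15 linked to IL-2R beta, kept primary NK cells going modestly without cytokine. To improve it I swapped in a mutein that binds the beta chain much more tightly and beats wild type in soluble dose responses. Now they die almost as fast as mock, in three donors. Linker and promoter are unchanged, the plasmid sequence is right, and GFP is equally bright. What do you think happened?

I suspect the tighter binding itself, because soluble potency can rank tethered cytokines backwards. Tethering already gives a very high local concentration, so extra affinity buys little, while slower release may promote internalization and degradation or trap the protein during export. GFP would show neither. That mechanism is unproven, and the mutein could also simply fold poorly as a fusion.

The other possibilities are that it reaches the surface but recruits the common gamma chain badly with that linker, or that it signals so strongly that the cells die. Dying on nearly the mock schedule favors too little signal.

Compare both constructs and mock as soon as GFP appears, while they're healthy, and again around day three. Stain surface and total fusion, using a tag or an antibody confirmed to recognize the mutein, and measure pSTAT5 after several hours without cytokine. Protein that is mostly internal suggests trafficking trouble, while low total protein suggests degradation. For either, lower the affinity. Normal surface staining with little pSTAT5 points to geometry, so try other linkers, including a longer flexible one. High pSTAT5 before death calls for a weaker promoter.

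Include wells with soluble IL-15, since rescue supports insufficient signal, while failure suggests toxicity or gamma chain sequestration.

If the aim is simply better survival, I'd screen wild-type IL-15 alongside attenuated variants, including one that looks too weak in solution. Weaker won't always win, and the best linker can differ by ligand, so cross each with a few linker lengths and types. You could also try adding the IL-15R alpha sushi domain, though it strengthens binding too. Choose by survival and GFP-positive enrichment over at least five days without cytokine, since one positive pSTAT5 reading doesn't establish lasting support.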